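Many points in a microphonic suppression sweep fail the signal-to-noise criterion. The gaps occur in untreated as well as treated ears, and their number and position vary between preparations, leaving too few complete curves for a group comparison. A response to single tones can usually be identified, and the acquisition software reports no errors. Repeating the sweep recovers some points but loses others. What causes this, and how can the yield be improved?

Most likely, the suppression residual is sitting close to the noise floor. It is a small difference between larger responses, so a clear single-tone microphonic doesn't guarantee a measurable one. A 1 dB amplitude reduction leaves a residual about 19 dB below the probe response, and subtraction adds noise. Marginal points then pass or fail by chance, which fits your shifting gaps.

Check your frequency ratio. A suppressor close to the probe acts at the probe's travelling wave peak, where phase rotates rapidly and currents largely cancel at a round-window electrode. One about an octave above acts where they add nearly in phase, which may gain roughly 10 dB. Confirm that in your preparation. The residual reflects the suppressor's place, so keep the suppressor at the frequency of interest and lower the probe, unless you need the probe's own peak region.

Then trade frequency resolution for signal. Use a third as many points and average each four times longer, gaining about 6 dB for a slightly longer sweep. Choose a probe level giving a microphonic at least 30 dB above the averaged noise, and start with suppressors 15 to 20 dB above the probe, remembering that higher levels broaden tuning. Wick fluid from around the electrode and check its contact, since shunting shrinks every response.

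The next candidates are drift and bursts of noise. Interleave probe-alone and suppressed presentations within a second or so, reject noisy blocks before averaging, and keep analysis frequencies away from mains harmonics. True cancellation between hair cell populations can also produce notches, but those should recur at the same frequencies within an ear.

To separate these, record a few troublesome points in one untreated ear for eight times the usual duration, including a condition with the suppressor off. Average the complex responses in progressively larger blocks. Noise falling 3 dB per doubling while the residual holds steady means more averaging will work. A floor that stalls or jumps, or a residual with the suppressor off, indicates drift or interference. A repeatable dip over a quiet floor is real.

Your existing data may still be usable. Apply the quality criterion to the probe-alone response and noise floor, since rejecting small residuals discards real weak suppression and can hide a treatment effect. Fit a mixed model that treats subthreshold points as censored, which doesn't need complete curves. If that proves unstable, compare noise-corrected residual power in a few predefined bands.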